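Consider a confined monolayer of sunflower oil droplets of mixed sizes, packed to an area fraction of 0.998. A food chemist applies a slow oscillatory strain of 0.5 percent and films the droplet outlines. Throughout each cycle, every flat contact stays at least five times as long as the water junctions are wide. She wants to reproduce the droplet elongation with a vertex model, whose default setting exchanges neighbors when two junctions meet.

The default is adequate here. The cutoff needs calibration when shear drives contacts toward exchange, because they can collapse abruptly with about one junction width still flat. These contacts never approach that length, so neither threshold would be reached. Keep the usual center separation ℓ = 2.0√((1−φ)/ρ), where φ is the area fraction and ρ is the number of droplets per area. Build the model from the imaged packing, apply the measured strain in small steps, relax after each one, and compare the calculated elongation with the movies.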